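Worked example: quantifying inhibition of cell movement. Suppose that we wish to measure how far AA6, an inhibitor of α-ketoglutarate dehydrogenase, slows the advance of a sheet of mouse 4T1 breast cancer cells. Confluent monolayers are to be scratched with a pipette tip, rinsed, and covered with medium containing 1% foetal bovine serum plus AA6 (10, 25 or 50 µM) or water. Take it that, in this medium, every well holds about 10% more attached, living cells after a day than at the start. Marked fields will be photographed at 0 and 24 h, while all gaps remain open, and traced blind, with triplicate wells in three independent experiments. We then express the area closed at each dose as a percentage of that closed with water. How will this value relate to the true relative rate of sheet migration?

AA6 targets a citric acid cycle enzyme, so it could conceivably delay closure by killing cells or slowing their division. For that to distort the comparison, treated wells would need to end up with fewer cells than controls. Here, living cell numbers rise by about 10% in every well. Growth is therefore both small and shared, and cannot account for an appreciable difference between doses.

Because all gaps remain open, no well has run out of space to cover. For each field, the area closed is the gap area at 0 h minus that at 24 h. Dividing by twice the scratch length in view and by 24 h gives the mean speed of each edge, and these factors cancel between equal fields.

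The percentage will therefore be a good estimate of the relative rate of sheet migration, averaged over the day. If, for example, treated sheets close 0.12 mm² and controls 0.20 mm², the value is 60%, meaning that AA6 slows their advance by about 40%.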